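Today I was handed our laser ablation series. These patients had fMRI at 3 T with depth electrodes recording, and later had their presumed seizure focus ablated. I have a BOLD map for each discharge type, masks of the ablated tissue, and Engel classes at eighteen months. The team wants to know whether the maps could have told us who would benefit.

My instinct is to ask whether the hottest voxel was ablated, but that would be too gloomy. Contacts dim the signal for about 1.75 cm, so the crucial tissue might appear only as a lesser cluster. After resection, patients who lose such a cluster often do well despite a surviving peak.

I'll start with positive responses at z > 3.1 and cluster P < 0.01, keeping maps whose two strongest cluster peaks satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1. Then I'll compare just two groups, peak ablated and no significant cluster ablated, using Fisher's exact test on Engel I–II versus III–IV. Only the latter group earns a forecast of failure.

Maps with a clipped main cluster, or only a weaker cluster ablated, get separate rows marked indeterminate. Merging them in could turn a dependable warning into one that is right only about six times in ten.

Support is slim, labs disagree, and ablation may behave differently. I'll check by running our numbers with and without merging, and at other thresholds.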